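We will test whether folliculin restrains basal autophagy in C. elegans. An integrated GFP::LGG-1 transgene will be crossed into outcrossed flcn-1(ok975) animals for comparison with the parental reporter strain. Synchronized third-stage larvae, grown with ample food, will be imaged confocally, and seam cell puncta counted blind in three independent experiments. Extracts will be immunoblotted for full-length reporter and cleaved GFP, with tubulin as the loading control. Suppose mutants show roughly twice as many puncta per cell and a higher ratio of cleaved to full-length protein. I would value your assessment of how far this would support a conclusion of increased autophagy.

My first question is whether twice as many puncta means more autophagosomes forming or fewer being cleared. The blot helps separate these, because free GFP appears when the reporter reaches lysosomes and its LGG-1 portion is digested. A block in fusion should lower the cleaved fraction, whereas here it rises. Partial lysosomal impairment could preserve free GFP, but that requires a defect mild enough to permit cleavage while slowing GFP destruction, which I find less likely than increased delivery.

I also wonder whether mutants simply express more reporter, making puncta easier to see. Both strains carry the same integrated transgene, and a difference large enough to double counts should show in total reporter relative to tubulin. More expression alone would also not readily raise the ratio of cleaved to full-length protein, so I doubt this explains both results.

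I would therefore take these results as good support for increased basal autophagic flux in flcn-1 mutants, consistent with folliculin restraining it. The puncta speak for seam cells and the blot for whole larvae, and I would not equate twice the puncta with exactly twice the flux. Further accumulation under lysosomal inhibition would strengthen the conclusion, and rescue would secure its attribution to flcn-1.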